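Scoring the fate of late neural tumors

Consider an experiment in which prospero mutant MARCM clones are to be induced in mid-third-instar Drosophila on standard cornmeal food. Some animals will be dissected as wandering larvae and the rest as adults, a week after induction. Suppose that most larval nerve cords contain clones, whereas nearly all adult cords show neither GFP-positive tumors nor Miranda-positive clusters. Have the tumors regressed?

Score the disappearance as regression, and measure it by comparing the proportion of tumor-bearing cords at the two stages. For each stage, divide the number of cords with a tumor by the number examined. Use the animal as the unit, since clones sharing a cord are not independent, and give a binomial confidence interval for each proportion. Record the size of any surviving tumors separately.

A fall in GFP can mislead when sterol-free food holds animals as larvae for a week after late induction. Many tumor neuroblasts then lose their label while staying in place and retaining Miranda, so an arrested clone seems to vanish. The animals here have passed through metamorphosis, during which late-induced tumors really do regress. Nearly all are expected to disappear, and the remainder to stay small. The absence of Miranda-positive clusters in the adults agrees with this.

The material already in hand therefore answers the question. Present the larval and adult proportions with their sample sizes, and conclude that the tumors regressed.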